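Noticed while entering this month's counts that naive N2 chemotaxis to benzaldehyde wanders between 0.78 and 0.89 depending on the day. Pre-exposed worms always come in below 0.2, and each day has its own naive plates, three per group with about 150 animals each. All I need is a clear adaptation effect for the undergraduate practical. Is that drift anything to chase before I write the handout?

No, there's nothing to chase. A naive index of 0.78 to 0.89 is healthy benzaldehyde chemotaxis, and that spread is ordinary. With 150 animals a plate, sampling alone moves a three-plate mean by a few hundredths, and small differences in temperature and plate dryness easily supply the rest. Your smallest adaptation effect is about 0.6, more than five times the whole drift, and the same-day naive plates already control for it.

Go ahead and write the handout around the protocol you have. I'd include these points:

1. Tell students to expect a naive index of roughly 0.6 to 0.9 and a clearly lower one after pre-exposure. Beginners get noisier numbers than you do, and shouldn't think 0.7 is a failure.
2. Have each group run naive and pre-exposed worms side by side, with the same washes and waiting time, so that odour exposure is the only difference.
3. Spell out the washing and how to wick away the drop, since leftover bacteria and worms trapped in liquid are common reasons for poor student plates.
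4. Give the formula with a worked example, say how to count worms still at the origin, and mention that an index near zero or slightly negative is fine for adapted animals.
5. Pool the class results and plot every plate, so that one mishap doesn't leave anyone without a conclusion.

On the day, keep the benzaldehyde stock and pre-exposure plates sealed and well away from the naive worms. This month's counts would make a good example figure, and can double as spare data for anyone whose plates fail.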